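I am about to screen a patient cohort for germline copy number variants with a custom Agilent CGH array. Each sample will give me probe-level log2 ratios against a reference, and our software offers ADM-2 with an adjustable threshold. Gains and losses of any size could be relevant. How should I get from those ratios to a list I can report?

Call permissively, then judge amplitude. Tightening ADM-2 from 6 to 8 sacrifices roughly half the real calls, chiefly those of two to five probes, yet admits long, shallow artifacts. The proportion is uncertain, since it treats unvalidated database matches as real.

Run at 6 without Fuzzy Zero. Accept intervals of two or more probes whose absolute mean log2 ratio exceeds 0.3, provided a third or more of their probes (two for three-probe intervals) lie beyond +0.5 for gains or −0.8 for losses. Review all profiles visually, then verify independently whatever you will report.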